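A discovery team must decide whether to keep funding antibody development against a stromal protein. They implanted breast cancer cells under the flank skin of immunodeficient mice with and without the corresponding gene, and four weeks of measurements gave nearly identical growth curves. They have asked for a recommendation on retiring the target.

Each volume arises from cells growing in local host tissue. The knockout's effect on log volume is therefore g + d(site), a shared part plus a local part. Flank data estimate only g + d(flank), so zero there leaves g + d(fat pad) unknown. Limited evidence shows stromal effects appearing only in the fat pad, and strain effects only subcutaneously. Before retiring the target, randomize matched females of both genotypes between both sites, test genotype by site, and estimate each site's volume ratio. Until then, the null applies only to the flank.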